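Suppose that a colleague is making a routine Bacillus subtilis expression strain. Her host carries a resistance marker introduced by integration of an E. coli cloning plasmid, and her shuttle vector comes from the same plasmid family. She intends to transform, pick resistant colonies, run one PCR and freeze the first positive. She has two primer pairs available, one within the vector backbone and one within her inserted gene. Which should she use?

A quick positive with either pair could put a clone with no free plasmid into the freezer. The backbone pair may amplify vector DNA left in the chromosome when the host was built. The insert pair is the better choice, but it shows only that her gene is somewhere in the cell. Because B. subtilis recombines homologous DNA, a related shuttle vector may integrate and still provide both resistance and an insert band. How commonly it does so is unsettled.

Her routine needs two additions. First, she should try the primers on untransformed cells and reject any pair that amplifies. Second, she should check the host's pedigree against her vector, including the markers. If they share sequence, as seems likely, she should prepare plasmid from several lysozyme-treated transformants and compare it, both uncut and digested, with the starting plasmid on a gel. That costs a day or two.

She should screen with the insert pair, then freeze a productive clone that shows free plasmid and all the expected fragments.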